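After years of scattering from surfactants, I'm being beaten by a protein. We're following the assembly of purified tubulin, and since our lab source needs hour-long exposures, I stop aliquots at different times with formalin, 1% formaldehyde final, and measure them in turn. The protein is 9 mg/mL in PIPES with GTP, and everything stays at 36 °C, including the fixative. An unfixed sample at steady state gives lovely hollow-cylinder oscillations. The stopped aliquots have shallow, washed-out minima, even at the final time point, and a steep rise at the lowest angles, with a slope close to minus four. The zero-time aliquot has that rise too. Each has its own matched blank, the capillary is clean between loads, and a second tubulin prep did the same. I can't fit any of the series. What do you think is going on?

My best bet is the formaldehyde. The 1% used on cells can aggregate purified tubulin and disrupt microtubules within ten minutes, and it keeps reacting while the aliquots wait. Large, compact aggregates give your minus four slope, even at zero time, while damaged tubes fill in the minima. I wouldn't try to fit this series.

To check, clarify cold tubulin at about 100,000 g for ten minutes. Measure half cold and unfixed, and treat half as your usual zero point. A rise only after treatment implicates the stopping procedure. A rise in both points to the starting protein or buffer.

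Ideally, drop fixation. Jump cold tubulin to 36 °C in the capillary, record one-minute frames, and sum matching time bins across fresh runs, checking reproducibility by turbidity at 350 nm. Five-minute bins need twelve runs to match your present counts.

If you need stopped aliquots, try the gentler cross-linker BS3, freshly dissolved, at 10 mM for 30 minutes near pH 7.4, quenched with 50 mM Tris. It preserves microtubule shape but may not arrest assembly promptly, so check by turbidity.

Alternatives are 0.1% formaldehyde, quenched with 500 mM Tris within 20 minutes, or warm EM-grade glutaraldehyde at 0.1 to 0.25% for a minute or two, quenched with 50 mM glycine. Both can still aggregate concentrated tubulin. With any reagent, use cut tips to limit shear and require both endpoints to match unfixed controls, immediately and after your longest queue time.

Failing that, synchrotron SAXS can follow unfixed assembly with exposures of seconds or less.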